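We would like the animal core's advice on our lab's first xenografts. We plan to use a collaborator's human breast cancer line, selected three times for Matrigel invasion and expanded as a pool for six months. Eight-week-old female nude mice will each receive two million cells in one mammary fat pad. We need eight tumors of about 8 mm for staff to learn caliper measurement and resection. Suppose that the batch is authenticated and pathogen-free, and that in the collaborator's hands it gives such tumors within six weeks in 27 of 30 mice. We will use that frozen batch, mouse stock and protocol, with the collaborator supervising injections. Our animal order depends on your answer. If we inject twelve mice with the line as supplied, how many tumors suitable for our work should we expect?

Our starting point is the collaborator's rate of 27/30 = 90%, so we should ask whether anything would keep it from carrying over.

The line's history gives us one reason to wonder. Selection for invasion can favor movement at the expense of proliferation, so a more invasive line need not make bigger tumors. Six months as a pool could also let faster-growing cells displace the invasive ones. However, the 27 successes came from the very batch we will use, so whatever selection and drift did is already reflected in that figure. We also don't need the invasive phenotype to teach measurement and resection.

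Could our mice resist engraftment more strongly? Nude mice retain natural killer cells, and some breast lines need estrogen support, but we are using the same stock and protocol, including whatever support it provides. Our inexperience could lead to leakage or missed fat pads, but the collaborator will be supervising that step.

We might also worry that a tumor could take without being useful, by staying small or growing too diffusely to measure. Yet the reported outcome is tumors of the kind we need, at about 8 mm within six weeks, so we have no grounds for a further discount.

That leaves mainly chance. Twelve mice give an expectation of 12 × 0.9 = 10.8 tumors, with a standard deviation of √(12 × 0.9 × 0.1), or about one. We would fall short only if five or more mice failed. Thirty mice don't establish the rate exactly, but even at 80% we would expect 12 × 0.8 = 9.6 tumors.

We should order the twelve mice and use the line as supplied. We can expect about eleven suitable tumors within six weeks, most likely ten to twelve, and be highly confident of getting our eight.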